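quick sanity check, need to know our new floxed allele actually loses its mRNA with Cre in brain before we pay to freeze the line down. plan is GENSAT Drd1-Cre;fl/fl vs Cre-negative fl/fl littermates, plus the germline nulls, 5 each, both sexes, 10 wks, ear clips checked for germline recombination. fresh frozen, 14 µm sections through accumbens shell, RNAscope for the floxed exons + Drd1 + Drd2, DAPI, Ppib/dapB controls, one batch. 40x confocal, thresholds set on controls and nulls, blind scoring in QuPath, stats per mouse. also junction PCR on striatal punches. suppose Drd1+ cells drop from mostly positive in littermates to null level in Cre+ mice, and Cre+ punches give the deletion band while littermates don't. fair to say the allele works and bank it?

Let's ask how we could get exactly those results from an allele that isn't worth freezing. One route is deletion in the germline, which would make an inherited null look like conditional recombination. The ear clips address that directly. Another route is technical failure, but degraded RNA would take Ppib and Drd1 down too. The littermates show that the probe detects the intact message, the nulls define its background, and the junction band independently shows Cre-dependent excision.

What if Cre also acts outside D1 cells? Recombination is permanent, so any cell that expressed the driver during development could lose the gene, and we cannot assume that Drd2 neurons are spared. That would mislead us if we used them as the normal reference or attributed a phenotype to D1 cells alone. Here the reference is Cre-negative littermates, and the claim is only that Cre removes the message.

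Establishing selective deletion could mean bringing in another driver or an adult-onset strategy, with months of breeding or surgery and another round of imaging. Neither outcome would change the decision. If loss is confined to D1 cells, the allele responds to Cre, and if it extends to D2 cells, the allele still responds to Cre. That work belongs with a later cell-specific experiment.

If Drd1-positive cells fall to null level and only Cre-positive punches give the deletion band among the littermates, we can fairly say that the allele loses its floxed-exon mRNA with Cre in brain. Run the five mice per group as planned and, on that result, bank it.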